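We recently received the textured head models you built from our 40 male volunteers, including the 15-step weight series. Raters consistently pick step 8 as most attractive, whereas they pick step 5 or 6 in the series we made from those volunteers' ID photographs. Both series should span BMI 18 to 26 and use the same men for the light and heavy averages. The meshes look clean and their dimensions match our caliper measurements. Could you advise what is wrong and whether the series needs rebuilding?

Probably nothing is wrong with the models, so don't rebuild yet. Step 8 is BMI 22, against about 20.6 for the photographs, and men's faces can be preferred that much heavier in 3D, at least with front and angled views shown together. Whether viewpoint, rendering or landmarking is responsible is uncertain.

However, step 8 is also the midpoint, where raters settle if differences are hard to see or the slider starts there. Randomise the start and offer only steps 1 to 11. A real preference should stay near 8, whereas midpoint choices will move to 6.

Then have about 20 raters judge, in randomised blocks, your current 3D display, the photographs and frontal renders matched for camera distance, lighting and crop. If the matched renders close the gap, use them when you need comparability with photographs. If it persists, report a format difference, and rebuild only if the endpoints prove wrongly scaled. Either way, compare conditions within one format, and don't assume that either better reflects real-life preferences.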